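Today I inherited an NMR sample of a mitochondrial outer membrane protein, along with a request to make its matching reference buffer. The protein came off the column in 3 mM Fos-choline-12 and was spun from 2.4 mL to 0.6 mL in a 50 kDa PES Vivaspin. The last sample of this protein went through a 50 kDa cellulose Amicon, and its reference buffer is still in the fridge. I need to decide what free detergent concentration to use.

Ordinarily I would compare micelle mass with cutoff and treat both filters alike, but that does not predict retention. Device and starting concentration matter. Fos-choline-12 passes almost freely through 50 kDa PES, whereas cellulose holds some back, so I cannot simply reuse the old reference.

I will use final = initial × [1 + cf × (n − 1)], with fold concentration n = 4 and retention factor cf near zero. That gives about 3 mM, excluding bound detergent. The factor is thinly supported, so I will spin buffer identically and assay feed, retentate and filtrate.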